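Dear student,

You could easily decide that young brain organoids lack the enzyme that converts the thyroid hormone T4 into T3. Give them labelled T4, and no T3 need appear in the medium. Yet disrupted tissue makes it. Intact cells possibly retain or destroy the product, and sampling the medium only works if it survives and escapes.

Any activity can be overlooked when something else must succeed before we see it. That brings me to your project.

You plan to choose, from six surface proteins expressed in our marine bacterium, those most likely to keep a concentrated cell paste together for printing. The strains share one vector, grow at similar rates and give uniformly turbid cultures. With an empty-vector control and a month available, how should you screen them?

A settling screen would be your version of sampling the medium. Cohesion corresponds to the enzyme, and the assembly of sinking clumps to the hormone's escape. Biofilm staining would merely substitute another requirement, surface attachment. You could discard your best candidate, because proteins that alter neither assay can still hold packed cells together.

Unlike the organoids, your samples must stay intact, since vortexing destroys the signal. Pellet 5 mL of each strain at OD600 0.5, using about 3,200 × g for five minutes. Keep the supernatant on, roll at 33 rpm, and sample its top for OD over two hours. Run three independent experiments, and take forward the strains that consistently cloud the liquid more slowly than the control.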